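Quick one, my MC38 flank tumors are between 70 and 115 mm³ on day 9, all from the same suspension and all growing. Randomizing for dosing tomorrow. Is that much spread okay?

Yes, that's a normal spread for MC38 on day 9, and I'd keep them all. It amounts to only about an 18% difference in diameter, some of which is just caliper error.

1. Measure again tomorrow, with the same person using the calipers, and take those volumes as your baseline.
2. Rank the mice by volume, divide them into blocks equal to your number of groups, and assign randomly within each block. Aim for group means within about 5 to 10% of each other, with similar spreads.
3. Spread treatments across cages where practical, and start dosing the same day.

If you can, keep whoever measures blind to the groups from here on.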